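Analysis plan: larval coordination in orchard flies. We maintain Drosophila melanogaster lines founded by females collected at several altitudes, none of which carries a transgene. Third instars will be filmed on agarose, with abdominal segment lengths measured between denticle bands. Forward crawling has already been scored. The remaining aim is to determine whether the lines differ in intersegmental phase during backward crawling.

The natural first choice is to tap each head, but a tap acts too briefly to sustain a rhythm, and unprompted reversals are scarce. We will instead knot one dental floss filament around the thorax, indenting without cutting, and leave it on during filming. This elicits runs of 3–10 backward waves with abdominal phasing resembling that of the isolated nervous system. Phases will come from coherence with A7 in straight runs of at least three waves, reported as constriction-induced. Because success rates are undocumented, we will pilot the tie in every line.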